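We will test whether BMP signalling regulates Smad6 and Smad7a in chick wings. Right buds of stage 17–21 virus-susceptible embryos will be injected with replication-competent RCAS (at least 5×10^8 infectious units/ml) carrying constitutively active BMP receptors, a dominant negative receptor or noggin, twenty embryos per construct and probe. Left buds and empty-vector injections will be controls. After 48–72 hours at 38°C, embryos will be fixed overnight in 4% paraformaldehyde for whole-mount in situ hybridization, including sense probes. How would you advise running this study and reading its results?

RCAS depends on dividing cells that carry the appropriate receptor, and early wing mesenchyme in susceptible embryos supplies both. Incomplete infection could leave regions that look unresponsive, but it would have to miss most of the relevant domain in most embryos to change your conclusion. At your titre, even a rough 20–50 nl injection delivers 10,000–25,000 infectious units, followed by local spread over two to three days. Broad infection is likely, and secreted noggin reaches beyond infected cells. A viral probe on a few sibling wings will document coverage.

Whole-mount hybridization depends on tissue being thin enough for probes to enter. Your wings will be at roughly stages 25–29, where the method is routinely workable with stage-matched proteinase K treatment. The oldest cores may stain weakly, but the left wing shares that limitation, so it is unlikely to create opposite responses to activation and inhibition.

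Altered BMP signalling also changes cartilage formation and cell death, so a domain could disappear because its cells have gone. This matters mainly in visibly malformed later wings, and you can limit it by giving most weight to 48-hour specimens with preserved shape.

I would run the study as planned, developing experimental and control embryos together and comparing each right wing with its left. Expanded or ectopic Smad6 or Smad7a expression with activated receptors, together with reduced expression under noggin and no change with empty vector, would show that BMP signalling is sufficient to raise expression and needed for its normal level. That is the likeliest outcome for these feedback inhibitors. A weaker dominant negative effect would not contradict it, since that receptor acts only in infected cells and may block signalling incompletely. Describe the result as regulation by BMP signalling, since this timescale does not distinguish direct from indirect control.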